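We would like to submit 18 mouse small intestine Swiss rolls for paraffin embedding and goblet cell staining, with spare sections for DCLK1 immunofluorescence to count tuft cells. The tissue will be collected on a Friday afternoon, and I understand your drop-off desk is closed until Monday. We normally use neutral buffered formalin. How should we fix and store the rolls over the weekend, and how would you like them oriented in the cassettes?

Fix the rolls in 10% neutral buffered formalin for about 24 hours at room temperature, then move them to 70% ethanol on Saturday and keep them at 4°C until Monday. If nobody can come in, leave them in formalin at room temperature all weekend. Goblet cell staining will be fine, and DCLK1 generally tolerates this with heat retrieval. That is safer than fixing for only a few hours on Friday. Treat all 18 alike.

Work one mouse at a time, since villi deteriorate quickly. Flush gently with cold PBS, open lengthwise and roll without scraping the mucosa, always with the proximal end at the centre. Secure each roll with a fine pin and immerse immediately in 15 to 20 volumes of formalin.

Lay one roll flat in each cassette, spiral face down, so that sections show every turn. Use deep cassettes if the lid would squash the tissue, label in pencil and remove the pins before submission.

Bring them submerged in a leakproof container marked with the solution. On the request, note the fixation time and which end is central, and ask for 4 to 5 µm sections, with one Alcian blue/PAS slide and four unstained charged slides per block. That leaves enough for a retrieval trial and a control without primary antibody.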